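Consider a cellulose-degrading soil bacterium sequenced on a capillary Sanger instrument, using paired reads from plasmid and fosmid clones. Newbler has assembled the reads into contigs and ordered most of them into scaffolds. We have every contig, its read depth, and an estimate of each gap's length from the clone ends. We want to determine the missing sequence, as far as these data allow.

Suppose a repeat R occurs twice, as A-R-B and C-R-D. Its reads collapse into one contig, so contig depth divided by single-copy depth approximates copy number. Reads also cross its boundaries. Flanking contigs can therefore extend hundreds of bases into R, while the repeat contig can continue into a piece of B, called b.

Against B's contig, R-b aligns right to its end. Against D's, it aligns only within R. Concatenation duplicates the overlap, an end-to-end rule rejects the true join to D, and an untrimmed merge puts b at the wrong locus. Removing b recovers R-D. The procedure follows, provided your contigs do overlap, which the first step checks.

1. Search each flank's inner 1,000 bases against both strands of all contigs with BLASTN. Use identity above 95% and E below 1e-10 as working values, scoring only aligned bases.
2. Accept properly oriented hits entering the gap, even with unaligned repeat tips. No maximum tip length is known, so inspect them. Finding b beside another gap supports the model.
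3. Search onward until the sides meet, reusing repeats.
4. Align the path, remove disagreeing repeat tips in favour of unique flanks, and only then build the consensus, counting overlaps once.
5. Because target-site duplications can mimic a direct join, even in read mapping, test the insertion first when both paths fit.
6. Compare the added length with the clone estimate. A deficit of one R suggests a tandem. Correctly spaced pairs spanning two copies joined by 50 Ns show that one exists somewhere. An excess may be a strain-specific insertion, so seek clipped reads from the empty site.
7. Retain similar, partial-depth alternatives as variants. Assigning them to strains needs more data.
8. Remap pairs, revisit joins below about fivefold depth if coverage is deep, and polish R with uniquely anchored fosmid pairs.

Unsequenced regions cannot be recovered, and ribosomal operons and long short-repeat arrays may require PCR.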